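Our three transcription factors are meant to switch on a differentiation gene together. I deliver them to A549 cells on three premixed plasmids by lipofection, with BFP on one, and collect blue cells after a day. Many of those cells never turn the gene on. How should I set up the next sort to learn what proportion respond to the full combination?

Mixed responses like these can arise because cells take up thousands of plasmid copies yet express only some constructs. Roughly half of expressing cells may lack at least one of three, so blue does not establish the full combination, and extra DNA is unlikely to fix that. Give every factor's plasmid its own color. Compensate with single transfections, set each threshold on cells transfected without that plasmid, and score responses only in live, single, triple-positive cells. Measure their share yourself, since the rough figure has little support across different protocols.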